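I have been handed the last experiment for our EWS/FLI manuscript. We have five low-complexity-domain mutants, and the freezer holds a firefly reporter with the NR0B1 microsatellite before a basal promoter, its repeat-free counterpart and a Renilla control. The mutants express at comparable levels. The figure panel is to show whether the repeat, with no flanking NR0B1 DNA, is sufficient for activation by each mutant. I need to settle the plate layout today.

I should think about whether this reporter could mislead me. It can when a low reading is taken to mean that a mutant has lost its activity generally. An EWS-domain mutant may barely activate an isolated repeat while working well on the native promoter and partly at endogenous genes. For sorting mutants into active and inactive classes, I would need the native promoter alongside it.

This panel, however, asks whether the repeat suffices without its flanking DNA. The isolated reporter tests exactly that, and activity on a native promoter would not change the answer. I will use the plasmids we have.

I will transfect the five mutants, wild type, empty vector and an EWS-domain deletion in replicate, with both the repeat reporter and its repeat-free counterpart. Dividing each firefly/Renilla ratio by the matching empty-vector ratio gives F, and relative activity on the repeat is (F_mutant − 1)/(F_wild-type − 1). Variation in the deletion control will define background. The legend will state whether the repeat alone supports activation by each mutant under these conditions.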